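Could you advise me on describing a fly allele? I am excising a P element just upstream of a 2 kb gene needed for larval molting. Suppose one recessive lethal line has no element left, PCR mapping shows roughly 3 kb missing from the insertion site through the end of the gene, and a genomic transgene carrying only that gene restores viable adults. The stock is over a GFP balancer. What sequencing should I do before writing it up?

Sequence across the deletion breakpoint. Collect nonfluorescent embryos, amplify with primers on either side of the missing segment, read both strands, and align the junction with the parental sequence.

A wider search is needed when a lethal excision looks clean at the insertion site yet fails to complement a spanning deficiency, because the lesion may lie in unread DNA. Your deletion removes the gene, and the transgene rescues the lethality, so the breakpoint is enough. Report its coordinates and any added bases, and describe the line as a deletion allele.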